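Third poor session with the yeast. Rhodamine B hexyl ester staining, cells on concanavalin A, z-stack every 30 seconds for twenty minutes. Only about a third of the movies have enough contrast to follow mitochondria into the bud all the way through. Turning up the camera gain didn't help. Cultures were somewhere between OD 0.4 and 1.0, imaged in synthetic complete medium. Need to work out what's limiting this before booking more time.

My best bet is uneven dye loading from the cultures themselves. Rhodamine B hexyl ester depends on membrane potential, and OD 0.4 to 1.0 spans different metabolic states and amounts of dye per cell. Next come bleaching over roughly forty stacks, then dye leaking out after the wash, then background from the medium. Gain amplifies noise along with signal, so it wouldn't fix any of these.

The existing movies should mostly settle it. I'll compare mitochondrial signal and background in the first and last stacks of good and bad runs. Dim from the start points to loading, especially if it tracks OD. A good start that fades means bleaching or leakage, while high background outside cells means medium or free dye. If the tubules dim while the rest of the cell brightens, light damage may be shifting dye into the ER, though I'm less sure of that in yeast. I'll also check that the buds stay inside the stack.

For loading, I'll keep cultures in log phase overnight, harvest at OD 0.4 to 0.5, and stain with 100 nM freshly diluted dye for 15 to 30 minutes, just before each movie. Much more risks labelling the ER. For bleaching or light damage, I'll try half the light, 0.5 µm steps through the cell, and 2 by 2 binning if pixels stay below about 150 nm. For leakage, I'll leave 20 to 50 nM dye in the imaging medium, with glucose present throughout. For background, I'll use filter-sterilised medium without riboflavin or folic acid, plus extra adenine during growth if the strain is ade2.

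One test hour should be enough before booking a full session. I'll run the usual movie with and without dye in the medium, imaging a distant field only at the start and end. If only the movie field fades, light is the limit. If both fade and the added dye prevents it, it's leakage.

If contrast is still marginal, I'll switch to matrix-targeted GFP or mCherry, which depends much less on potential and is worth the week of strain making.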